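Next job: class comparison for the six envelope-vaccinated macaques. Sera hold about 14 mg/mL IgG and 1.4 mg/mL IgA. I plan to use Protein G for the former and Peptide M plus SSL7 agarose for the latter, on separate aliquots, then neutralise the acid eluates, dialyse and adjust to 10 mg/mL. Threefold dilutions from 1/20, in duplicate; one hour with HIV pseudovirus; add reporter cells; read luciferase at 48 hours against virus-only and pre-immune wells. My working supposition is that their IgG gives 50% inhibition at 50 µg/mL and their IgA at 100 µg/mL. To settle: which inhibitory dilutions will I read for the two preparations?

IgG outnumbers IgA ten to one in these sera, and the IgA aliquot gets no Protein G depletion, so some IgG could carry over into the IgA eluate. Whether that matters depends on its share of the final preparation and on its potency.

Peptide M and SSL7 bind IgA selectively, so washed resin should leave IgG as a minor contaminant, perhaps a few per cent. On the working supposition, IgG is only twice as potent as IgA. If it made up 5% of the preparation, a well containing 100 µg/mL total antibody would hold 5 µg/mL IgG, a tenth of its half-inhibitory concentration. Assuming additive effects, the preparation would be about 5% more potent than pure IgA. Even 10% carryover would shift the titre by only about 10%, well within the scatter of a threefold series in duplicate. For IgG alone to produce that endpoint, it would have to be half of the protein, which would mean a grossly failed purification. Carryover will not change the comparison.

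Both stocks are at 10,000 µg/mL, so the original serum concentrations drop out of the calculation. Dilutions of 1/20, 1/60, 1/180 and 1/540 give 500, 167, 56 and 19 µg/mL, using the same dilution convention as for the assumed potencies.

For IgG, 10,000 divided by 50 is 200, so the curve should cross 50% just beyond the 1/180 wells. For IgA, 10,000 divided by 100 is 100, so it should cross between 1/60 and 1/180. Both endpoints are bracketed by the series and can be interpolated, with pre-immune wells expected to stay near the virus-only signal.

Expected 50% inhibitory dilutions are about 1/200 for IgG and about 1/100 for IgA.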